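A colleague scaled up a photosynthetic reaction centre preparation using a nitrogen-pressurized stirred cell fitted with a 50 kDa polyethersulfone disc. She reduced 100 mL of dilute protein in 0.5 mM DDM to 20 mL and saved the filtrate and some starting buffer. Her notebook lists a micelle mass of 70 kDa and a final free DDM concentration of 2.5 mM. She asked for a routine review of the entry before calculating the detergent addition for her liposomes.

The 2.5 mM entry assumes complete retention, which does not follow from the micelle being heavier than the cutoff. A stirred cell is still an ultrafiltration device, so retention depends on the equipment and the starting concentration. Dilute DDM can pass freely through 50 kDa polyethersulfone spin units while accumulating in cellulose or 30 kDa ones. Her free DDM could therefore be as low as 0.5 mM, leaving her addition short.

She should not borrow a spin unit's factor, because the evidence covers few products and does not prove that membrane chemistry is responsible. Instead, she should run buffer alone with the same disc type, pressure, stirring and volumes, then assay the feed, retentate and filtrate and confirm that the amounts balance.

For a fold concentration n, her factor is cf = (final − initial) / [(n − 1) × initial]. Free DDM in the preparation is then 0.5 × (1 + 4 × cf) mM. She should multiply by 20 mL and add protein-bound detergent before calculating the addition. Assaying the saved filtrate and the real retentate will show whether protein or fouling increased retention.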